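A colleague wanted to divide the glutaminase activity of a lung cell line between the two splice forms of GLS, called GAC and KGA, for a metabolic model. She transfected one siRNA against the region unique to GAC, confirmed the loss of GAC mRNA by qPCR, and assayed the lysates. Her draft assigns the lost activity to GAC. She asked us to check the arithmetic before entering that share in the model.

The subtraction requires KGA to have stayed constant, and KGA was never measured. An siRNA matching one isoform often raises or lowers its sibling reproducibly, usually by less than the target changes. The direction depends on the siRNA. Extra KGA could hide part of GAC's contribution, while lost KGA could inflate it.

She should test four GAC siRNAs separately in three independent transfections, alongside a non-targeting control, an independent control transfection, a KGA knockdown and a pool against both forms. Every sample needs qPCR for GAC, KGA and a shared region.

Using 2^(−ΔΔCt), she should report GAC as T, KGA as S, and the ratio shift T/S. A recurring KGA shift larger than the variation between controls counts as real. If both forms fall about equally, that siRNA gives a whole-gene knockdown.

She can then compare activity with T and S across siRNAs. Evidence for these shifts covers few genes and supplies no correction factor, so the model must wait for her own measurements, including both proteins, since mRNA need not track activity.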